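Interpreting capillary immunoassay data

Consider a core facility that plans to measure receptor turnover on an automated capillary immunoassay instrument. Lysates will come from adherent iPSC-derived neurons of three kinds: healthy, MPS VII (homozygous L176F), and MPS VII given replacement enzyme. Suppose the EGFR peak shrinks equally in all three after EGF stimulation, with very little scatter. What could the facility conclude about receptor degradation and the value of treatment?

Matching peaks arise because these patient neurons remove EGFR normally, treated or not. They nevertheless fail to remove the coxsackievirus and adenovirus receptor (CAR) after stimulation, and enzyme replacement repairs that failure. No gain in instrument precision lets EGFR reveal this.

The facility should request all three neuron groups with and without canine adenovirus type 2 fiber knob, quantify CAR, and confirm that its peak shrinks in healthy samples. Even two normal responses would clear only those two receptors. It should report normal EGFR loss now and assess treatment once CAR is measured.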